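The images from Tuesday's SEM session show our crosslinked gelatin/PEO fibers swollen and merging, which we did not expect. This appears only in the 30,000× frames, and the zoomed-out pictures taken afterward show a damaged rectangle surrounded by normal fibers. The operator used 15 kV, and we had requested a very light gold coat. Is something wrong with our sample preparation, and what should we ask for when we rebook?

This is almost certainly electron beam damage, and your fibers are probably fine. The rectangle is the area scanned at 30,000×, where the dose was concentrated enough to soften and fuse them. A spinning or crosslinking fault would not follow the outline of the scan. PEO melts at around 65°C and is very beam sensitive, and a very light gold coat does little to carry away heat or charge at 15 kV.

When you rebook, ask for the following:

1. Use 2 to 3 kV, on a field emission instrument if available. On a tungsten instrument, 5 kV may be the practical compromise.
2. Keep the probe current low, around 10 to 30 pA, with a small spot size and a working distance near 5 mm to preserve resolution.
3. Apply about 5 to 8 nm of platinum or gold/palladium, with rotation and tilt for continuous coverage. Gold works too, but looks grainier. Sputter in short, low-current bursts to limit heating.
4. Focus and correct astigmatism on a neighboring area, then move to fresh fibers and capture immediately. Focusing often delivers more dose than the picture itself.
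5. Average several fast scans instead of taking one slow scan, and take the overview pictures first.

Bring thoroughly dried samples on carbon tape, with a little conductive paint connecting the mat's edge to the stub. Tuesday's stubs can also be recoated and imaged away from the damage.

To confirm the settings are safe, image a fresh area at 10,000×, take your 30,000× frame, then repeat the first image. If there is no rectangle and the diameters match, carry on. If damage persists, lower the current further or stay at 10,000× with more pixels, which is usually enough for diameter measurements.

Tuesday's lower magnification images remain usable outside the damaged patches, but exclude the 30,000× frames from your measurements. Record the coating thickness too, since it adds to the apparent diameter.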